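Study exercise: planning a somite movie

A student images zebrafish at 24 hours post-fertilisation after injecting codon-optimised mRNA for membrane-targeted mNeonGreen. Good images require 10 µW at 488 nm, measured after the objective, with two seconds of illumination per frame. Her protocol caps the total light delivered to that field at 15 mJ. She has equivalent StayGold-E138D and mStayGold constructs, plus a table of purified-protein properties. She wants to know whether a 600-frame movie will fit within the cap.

**1. Which powers belong in the light budget?**

Use 10 µW for mStayGold and 20 µW for E138D. In such embryos, mStayGold is about as bright as mNeonGreen and E138D about half as bright. mBaoJin is dimmer than mNeonGreen too. The table ignores protein folding, maturation and persistence, and even with a safety margin it can understate the required power twofold.

**2. Does the movie fit?**

Energy equals power times illumination time. Over 1,200 seconds, mStayGold needs 12 mJ and fits. E138D needs 24 mJ and reaches the cap at 375 frames. Both resist bleaching better than mNeonGreen, but that does not reduce the light needed for a good first frame. She should choose mStayGold.

**3. What should she verify before committing?**

These factors are approximate and come from one microscope. She should co-inject each construct with equally tagged mScarlet3 mRNA and measure background-subtracted green/red ratios in about 20 embryos apiece. B is the candidate's mean ratio over mNeonGreen's. She can then recompute the budget using 10 µW divided by B.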